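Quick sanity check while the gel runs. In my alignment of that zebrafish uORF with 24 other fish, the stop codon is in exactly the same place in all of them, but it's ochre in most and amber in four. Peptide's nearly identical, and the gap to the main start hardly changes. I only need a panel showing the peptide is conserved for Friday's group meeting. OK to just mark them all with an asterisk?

Yes, an asterisk for all of them is fine. It's the standard symbol for a stop in a protein alignment, and ochre (TAA) and amber (TAG) end the peptide at the same place. A stop that holds its position while the codon changes fits nicely with conservation of the ORF.

For the panel, put zebrafish at the top, order the other fish by relatedness and shade by identity, so the few differences stand out. Jalview will do that and export an SVG in a few minutes. The legend could read, "Asterisks mark stop codons (TAG in four species, TAA in the rest)." Add the range of distances to the main start, since that's conserved too.

Someone may ask whether it's the peptide or the underlying RNA that's conserved, so keep the nucleotide alignment as a spare slide. If the differences are mostly synonymous, that points to the peptide.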